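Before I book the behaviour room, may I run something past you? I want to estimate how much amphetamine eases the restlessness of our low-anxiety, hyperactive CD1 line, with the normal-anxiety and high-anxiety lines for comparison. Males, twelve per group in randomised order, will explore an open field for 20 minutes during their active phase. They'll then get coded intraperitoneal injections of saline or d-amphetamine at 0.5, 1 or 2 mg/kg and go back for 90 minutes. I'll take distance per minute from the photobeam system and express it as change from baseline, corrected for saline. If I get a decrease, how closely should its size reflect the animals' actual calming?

Restlessness becomes movement, movement becomes beam breaks, and beam breaks become distance. The main possible loss comes first, because activity could be diverted into stationary sniffing, licking or gnawing, which would register as calming. Focused stereotypy in mice, however, generally requires roughly 5 to 10 mg/kg or more. This line would need to be several times more sensitive for it to explain a decrease at 0.5 to 1 mg/kg. Fearful immobility is similarly unlikely in low-anxiety animals already familiar with the arena.

The beams then miss some rearing and small movements, but these would have to increase substantially to offset reduced travel in a line defined by excess locomotion. Finally, subtracting baseline mixes the drug effect with habituation and injection stress. Both also occur after saline, so correction within each line largely removes them. The comparison lines' lower baselines leave less room for a fall, so absolute distances should also be shown.

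A saline-corrected decrease should therefore reflect the reduction in locomotor restlessness closely, with no reason to expect substantial inflation at these doses. The room can be booked as planned. A brief video check at 2 mg/kg would cover the dose at which diverted activity is most conceivable.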